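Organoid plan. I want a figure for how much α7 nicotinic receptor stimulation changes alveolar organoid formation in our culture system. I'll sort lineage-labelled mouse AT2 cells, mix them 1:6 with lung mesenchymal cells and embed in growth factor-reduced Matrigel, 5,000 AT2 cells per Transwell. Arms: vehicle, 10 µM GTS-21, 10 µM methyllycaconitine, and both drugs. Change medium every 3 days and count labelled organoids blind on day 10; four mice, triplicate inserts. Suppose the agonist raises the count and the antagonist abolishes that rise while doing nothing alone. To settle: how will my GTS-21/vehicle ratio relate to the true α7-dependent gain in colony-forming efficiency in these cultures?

Every insert receives the same number of AT2 cells, so the ratio of labelled organoid counts is also the ratio of colony-forming efficiencies. The lack of effect of methyllycaconitine alone suggests little background α7 contribution and argues against general toxicity as the reason for reversal.

If the figure later proved misleading, one thing the four arms could not have revealed is which cells responded. Mesenchymal cells outnumber AT2 cells sixfold and could relay some or all of the effect through secreted factors. However, the quantity sought is the α7-dependent gain in this co-culture, which includes that route. It would be an error only if the result were attributed specifically to receptors on AT2 cells.

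Another hidden step is receptor identity. GTS-21 has other targets, and 10 µM methyllycaconitine can block other nicotinic subtypes. A false attribution would require GTS-21 to raise the count through another target and the antagonist to cancel that rise completely while doing nothing alone. GTS-21 is mainly a weak agonist or a blocker at those other subtypes, so α7 is the much likelier explanation.

Counting could also distort the ratio if organoids merged or if faster growth carried small colonies over the detection threshold. This would require substantial crowding or many borderline colonies. At a rough efficiency of a few percent, each insert holds a few hundred organoids at most, generally distinguishable by day 10, so the bias should be modest.

The GTS-21/vehicle ratio should therefore approximate the true α7-dependent fold gain, with no large bias expected in either direction. A ratio of 1.5, for example, would mean about a 50% increase. It should be calculated within each mouse and reported as the effect of α7 stimulation by 10 µM GTS-21 on day-10 colony formation in the co-culture.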